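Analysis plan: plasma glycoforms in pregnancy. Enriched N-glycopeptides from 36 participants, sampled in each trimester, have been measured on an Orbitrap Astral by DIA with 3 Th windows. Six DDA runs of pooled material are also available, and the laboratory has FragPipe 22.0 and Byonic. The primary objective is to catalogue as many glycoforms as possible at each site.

We will search the DIA spectra directly in Byonic, deriving precursor mass and charge from MS1. FragPipe 22.0's default glyco-N-DIA library omits glycans lacking UniMod identifiers, which can cost nearly half the identifications. Neither extra runs nor a longer glycan list restores them. We will not substitute DIA-Umpire, which should reach roughly a quarter of Byonic's depth, or MSFragger treating DIA as DDA, which finds almost nothing. Because evidence for this ranking is limited, we will compare peptide-glycan pairs before and after export and verify key assignments from their Y ions.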